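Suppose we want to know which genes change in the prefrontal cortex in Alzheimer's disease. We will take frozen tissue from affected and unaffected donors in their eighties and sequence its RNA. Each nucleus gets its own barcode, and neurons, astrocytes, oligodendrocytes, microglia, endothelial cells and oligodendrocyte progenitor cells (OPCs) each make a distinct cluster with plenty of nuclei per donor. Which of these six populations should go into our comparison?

All six should. Some of you heard "elderly cortex" and were ready to cross out the progenitors, so let us recall where that instinct belongs.

When aged human cortex is sequenced in bulk, we infer its makeup from marker genes rising and falling together across samples. The OPC markers in the BRETIGEA package hardly do that. Their median correlation is around 0.1, while the other types manage about 0.4 to 0.8. You still get an OPC score, but you cannot rely on it to tell donors apart.

Now look at what carries the barcode in our experiment. It is the individual nucleus. We recognise an OPC by its own expression profile, and we have a clear, well-populated cluster of them. At no point do we need markers to correlate across bulk samples. Crossing out that cluster would simply throw away a cell type we can measure.

So we proceed in the ordinary way. Label the clusters, sum the counts for each donor within each type, and compare patients with controls in all six, OPCs included.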